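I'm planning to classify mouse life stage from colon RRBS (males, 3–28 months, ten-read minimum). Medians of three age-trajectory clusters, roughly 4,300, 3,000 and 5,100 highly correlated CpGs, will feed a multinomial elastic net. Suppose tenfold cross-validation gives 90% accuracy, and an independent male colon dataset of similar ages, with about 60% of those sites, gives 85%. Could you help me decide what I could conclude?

My first question is whether a median from 60% of a cluster's sites still measures the same thing. I would have roughly 2,600, 1,800 and 3,100 CpGs left, assuming similar retention across clusters. Because the sites within each cluster move together, sampling error in a median of that many is tiny. Trouble would require the missing sites to have systematically different methylation levels, shifting the median by an appreciable part of the gap between life stages. RRBS coverage isn't random, so some offset is possible, but a large one should wreck the external predictions, and 85% accuracy says that hasn't happened. Recalculating the training medians on just the shared sites would show how much, if any, of the five-point drop it explains.

I also wonder whether the clusters were chosen using all the training mice and their ages. If so, the cross-validation folds have already influenced the features, and 90% could be somewhat optimistic. That cannot inflate the independent result, provided the clusters, model and stage boundaries were fixed beforehand. The external data also make it unlikely that the model has merely learned a batch effect in the original cohort.

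I would therefore conclude that three methylation summaries capture a reproducible age-related signal that classifies life stage in male mouse colon, and that the classifier tolerates losing about 40% of its sites. I would quote 85% as the better estimate of performance on new data, alongside the confusion matrix and the majority-class baseline, and I wouldn't read much into the drop from 90%, which could easily be sampling noise with a few dozen mice. The claim covers males of about 3 to 28 months. It does not establish performance in females or other tissues, or show that these changes cause ageing or that the stages are biologically discrete.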